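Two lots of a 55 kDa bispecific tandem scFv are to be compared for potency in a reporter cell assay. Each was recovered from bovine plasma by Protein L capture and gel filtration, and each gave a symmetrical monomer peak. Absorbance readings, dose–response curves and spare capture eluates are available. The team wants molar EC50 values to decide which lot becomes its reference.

Start with what reaches the tube. Carryover equals the amount loaded times the fraction retained, so abundant bovine IgG can contaminate even a Protein L eluate. Albumin–product complexes and roughly 50 kDa kappa chains can accompany it. Gel filtration cannot adequately separate 50 from 55 kDa, and absorbance counts both.

If product makes up a fraction p of the measured concentration, then true EC50 = p × apparent EC50, assuming inert contaminants. Unequal purity therefore mimics unequal potency.

Each contaminant's properties dictate a step.

1. IgG has an Fc and the product does not. Run the spare eluates through Protein G in PBS at pH 7.2, retain the unbound material, and assay IgG and product.
2. Albumin complexes are larger than monomer. Repeat gel filtration, reject the early shoulder, and blot for albumin.
3. Disulfide-linked kappa dimers halve on reduction. Compare reduced and nonreduced fractions on silver-stained gels resolving 50 from 55 kDa, and pool the cleanest.

Then remeasure concentration and potency. Whether residual kappa chains affect your cells is unknown, so include an identically prepared antigen-negative control.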